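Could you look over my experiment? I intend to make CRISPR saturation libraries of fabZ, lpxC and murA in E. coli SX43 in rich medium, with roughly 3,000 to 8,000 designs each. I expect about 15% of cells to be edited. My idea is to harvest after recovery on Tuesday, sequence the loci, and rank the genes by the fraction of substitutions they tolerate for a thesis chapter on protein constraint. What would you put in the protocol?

Keep Tuesday's sample, but make your calls after about 15 more generations. In these genes, some edits present at recovery disappear with growth, with the largest late loss in fabZ. Early fractions therefore run higher, and because final fractions can lie within ten percentage points, uneven losses could reorder your genes.

1. Build independent libraries to confirm agreement. Sequence at recovery and estimate coverage from designed synonymous edits, for which about 96% is achievable.
2. Expand overnight and sample generation zero.
3. Split each library into three cultures, keep OD600 at or below 0.5, and transfer at least 4 × 10^7 cells each time to avoid bottlenecks.
4. Sample at 5, 10 and 15 generations, summing log2(final OD/starting OD) across passages.
5. Count only chromosomal reads with both the substitution and its silent edits. Subsample to equal reads per variant, because your libraries differ in size.
6. Plot the fraction of edits under ten reads against generations. It should largely level off by 15. If known lethal edits keep falling, try longer passaging. If many synonymous edits vanish, examine depth and bottlenecks.
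7. At the shared endpoint, divide edits with a mean count above zero by designed edits. Expect roughly four-fifths to remain, with the missing fifth including edits already absent at recovery.
8. For variants with at least five starting reads, regress log frequency on generations, weighting by inverse Poisson variance, and subtract the modal slope. Flag survivors at least two standard deviations below zero as impaired or still disappearing. Expect a few percent.

Rebuild surprising survivors, such as changes at presumed catalytic residues, before calling them functional. This endpoint is workable, but it has not been shown to classify viability more accurately, and late dropouts may be viable slow growers. Base the chapter's ranking on generation 15, with each gene's drop since recovery alongside.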